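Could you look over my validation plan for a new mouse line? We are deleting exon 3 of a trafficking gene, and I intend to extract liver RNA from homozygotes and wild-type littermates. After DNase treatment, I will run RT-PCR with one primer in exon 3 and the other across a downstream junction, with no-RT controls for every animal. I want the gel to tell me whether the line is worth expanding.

Before ordering primers, search the available mouse genome assemblies with your spliced mRNA sequence for matches that lack the gene's introns. These are retrocopies, mRNAs reinserted elsewhere as DNA, and your deletion will leave them intact. True mouse Rap1a knockouts give a band because two transcribed copies retain both primer sites. How many other genes behave this way is unknown, but the search is cheap.

Your controls would miss this. A copy carries the exon junctions, and its RNA survives DNase and gives nothing in a no-RT tube.

Align any matches with your gene and record where they differ. Then run the experiment. If the knockout lanes are blank and the positive controls work, expand the line.

If a knockout gives an RT-dependent band, sequence it alongside the wild-type product, cloning first if the trace is mixed. Do this even after an empty search, since assemblies can miss copies. Parental bases mean you should investigate contamination, misgenotyping or incomplete deletion. If you find only variants matching an intronless locus, keep the line.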